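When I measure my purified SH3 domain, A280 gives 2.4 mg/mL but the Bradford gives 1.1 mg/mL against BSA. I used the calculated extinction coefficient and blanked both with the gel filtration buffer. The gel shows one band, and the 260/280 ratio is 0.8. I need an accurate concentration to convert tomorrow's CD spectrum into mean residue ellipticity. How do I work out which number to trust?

Trust the A280 more, though it may be somewhat high. Bradford response depends heavily on basic and aromatic residues, so a small, often acidic SH3 domain can easily read twofold low against BSA. The calculated extinction coefficient is usually good to about 5% when tryptophan is present. However, your 260/280 of 0.8 exceeds the 0.5 to 0.6 expected for pure protein. A little nucleic acid, invisible on a protein gel, could inflate A280 by roughly 15 to 25%, but would not double it.

I'd do these today:

1. Recalculate the coefficient and molecular weight for the exact construct, including any tag. Use 5,500 per tryptophan and 1,490 per tyrosine for the molar coefficient.
2. Spin for ten minutes at top speed, then scan from 240 to 350 nm. Absorbance at 320 to 350 nm indicates scattering, which you should extrapolate and subtract. A flat baseline with a filled-in trough near 250 nm suggests nucleic acid.
3. Measure A205, which mainly reports the backbone and is much less affected by trace nucleic acid. Dilute about 100-fold into water or dilute phosphate in a 1 cm quartz cuvette, with identically diluted buffer as the blank. A 1 mg/mL solution gives about 31, so expect roughly 0.74 if A280 is right and 0.34 if Bradford is. Use a sequence-specific coefficient for the final value.

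If A205 and corrected A280 agree within about 10%, use the A280. If A205 is lower and the 260/280 stays high, use A205, or clean up by nuclease treatment and ion exchange and remeasure. Freeze an aliquot for amino acid analysis in case doubt remains, since you can rescale the spectrum afterward.

Tomorrow, measure the actual CD sample after any buffer exchange. Mean residue ellipticity is millidegrees times mean residue weight, divided by the product of path length in millimeters and concentration in mg/mL. SH3 spectra are often weak and unusual, so low amplitude alone doesn't imply a concentration error.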